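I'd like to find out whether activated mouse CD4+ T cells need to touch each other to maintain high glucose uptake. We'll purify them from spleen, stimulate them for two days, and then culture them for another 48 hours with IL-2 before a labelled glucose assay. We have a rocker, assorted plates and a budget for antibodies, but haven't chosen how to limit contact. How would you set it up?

Whichever method you choose will have two days to do more than keep cells apart. Tools for removing one influence often alter the general state of the system, and a readout that follows that state cannot tell you which change mattered. Glucose uptake follows T cell activation closely. Should your method let activation subside, uptake would drop and you could overstate the direct need for touch.

The rocker carries that risk. In activated human CD4+ cells, gentle agitation can decrease surface CD25 and ICAM-1 even in IL-2. The reason is unsettled and labs report differing outcomes, so whether mouse cells do likewise needs checking.

Activate each mouse's cells together, then divide them into identical plates with the same volume and density. Run static and rocked cultures, plus static wells with an LFA-1 blocking antibody or its isotype control. Verify that both interventions reduce clusters and preserve viability. Measure CD25 and ICAM-1 intensity when you divide the cells and again alongside the uptake assay.

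Lower uptake under both interventions would strengthen the case for contact. If rocking also dims the markers, report its effect as a mixture of agitation, lost contact and reduced activation.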